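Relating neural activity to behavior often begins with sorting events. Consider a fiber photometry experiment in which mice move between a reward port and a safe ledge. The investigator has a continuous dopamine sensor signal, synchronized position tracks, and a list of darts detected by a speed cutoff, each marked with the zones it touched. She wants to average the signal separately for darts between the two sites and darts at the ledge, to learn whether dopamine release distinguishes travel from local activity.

The averages can be no better than the sorting. A speed cutoff retains only the quickest part of a movement, so a journey from the port that ends in a leap is filed under "ledge." Both averages then contain travel. A real neural difference may be diluted, or an apparent one may reflect where the mouse accelerated.

Sort the events again before averaging. Join fragments of one movement, such as those under 0.8 s apart, and read positions from 1 s before onset through 1 s after offset. Assign port, ledge, both or neither from that whole path. Average the signal by these classes within each mouse, still aligned to the original onset, and compare "both" with "ledge" across mice. Show the result under the original sorting too.

The one-second margin has limited support. Verify it against video and the return of speed to baseline, and recompute the neural contrast at 0.5 and 2 s. Flag windows containing other darts, and use matched dart-free windows of equal length to gauge incidental zone contact.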